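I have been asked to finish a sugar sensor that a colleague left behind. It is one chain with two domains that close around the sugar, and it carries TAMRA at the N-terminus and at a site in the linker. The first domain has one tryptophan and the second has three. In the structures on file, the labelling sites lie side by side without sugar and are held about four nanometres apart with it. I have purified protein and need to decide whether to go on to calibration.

Quenching produces a signal only to the extent that binding releases it. That is why a second dye can hurt a sensor built from two bridged domains: if the dyes can touch in both states, they may simply stay dim. For such a chain I would start with one N-terminal dye and put the tryptophan-rich domain next to it.

Here, though, the sites go from adjacent to about four nanometres apart, well beyond contact. Binding separates the dyes, so their mutual quenching is the very thing being released. I have no reason to remove one, or to swap domains to gain tryptophan contacts.

I will keep the construct and calibrate normally. First I will confirm that both sites are labelled. Then I will hold the protein concentration fixed and titrate sugar in replicate, with buffer blanks and sugar-free controls. Once the readings settle, I will subtract blanks, divide by the sugar-free fluorescence and fit a four-parameter logistic curve. That will give me the midpoint, the actual brightening and the usable range.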